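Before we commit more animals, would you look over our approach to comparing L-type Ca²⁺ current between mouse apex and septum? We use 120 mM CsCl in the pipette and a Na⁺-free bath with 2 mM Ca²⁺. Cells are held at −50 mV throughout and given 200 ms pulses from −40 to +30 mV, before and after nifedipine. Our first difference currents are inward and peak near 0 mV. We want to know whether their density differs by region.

Your design is suitable, and you can keep the CsCl. The combination of internal Cs⁺ and a Na⁺-free bath misleads people when they hold near −100 mV to measure the small, tetrodotoxin-sensitive Ca²⁺ current through Na⁺ channels. Cs⁺ exits through those same channels and can hide the influx. You hold at −50 mV, where Na⁺ channels are essentially inactivated, and you isolate L-type current with nifedipine. That route for masking is closed.

I would run the experiment as follows.

1. Use the same solutions and temperature for both regions. Where possible, take apex and septum from each heart and alternate the order in which you patch them.
2. On entering whole-cell mode, measure capacitance, compensate series resistance and allow a fixed interval for Cs⁺ to diffuse in and suppress K⁺ currents.
3. Give a pulse to 0 mV about every ten seconds to establish a baseline. Watch this closely, because L-type current runs down, and unequal recording times could create an apparent regional difference.
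4. Collect your voltage series at a matched time after break-in, keeping the −50 mV holding potential.
5. Apply a fully blocking concentration of nifedipine, such as 10 µM, protected from light. Wait for a steady effect and repeat the series.
6. At each voltage, subtract the nifedipine trace from the control, take the peak and divide by capacitance.
7. Discard cells whose leak or access changed appreciably, using criteria set beforehand. Then compare the regional current–voltage curves, with cells grouped by heart in the statistics.

A reproducible separation between those curves can be read as a regional difference in L-type current density.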